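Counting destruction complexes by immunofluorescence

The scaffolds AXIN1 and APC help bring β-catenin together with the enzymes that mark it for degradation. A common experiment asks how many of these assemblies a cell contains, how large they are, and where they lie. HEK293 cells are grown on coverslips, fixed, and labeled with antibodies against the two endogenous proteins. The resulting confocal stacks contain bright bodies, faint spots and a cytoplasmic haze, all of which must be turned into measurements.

Before counting, establish which objects are associated with E1B-55k. This adenoviral protein is a permanent resident of HEK293 cells, where it packs AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate at their natural expression levels. A cell typically has one, 1–4 µm in diameter. The colocalization is real, so specificity and chance-overlap tests raise no alarm, and a simple count suggests one giant complex.

**Choose the cells.** Normal organization is best studied in a WNT-competent line without E1B-55k. If HEK293 is required, survey your own stock, because the bodies are prominent in some laboratories and scarce in others.

**Add the marker.** Label E1B-55k together with the scaffolds. Resolve host clashes with directly conjugated antibodies or with parallel coverslips stained for E1B-55k and AXIN1. Size and perinuclear position cannot substitute for this label.

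**Build the mask.** Take the threshold from E1B-55k-negative cells and segment in three dimensions. Fill enclosed cavities, because E1B-55k forms a thin shell and an unfilled mask may miss its contents. Allow a margin for optical resolution and channel registration. Inspect the overlays, as this rule has not been benchmarked.

**Score separately.** Place objects overlapping the mask in their own class, and only then set thresholds for dim foci outside it. Record aggregates, remaining foci and diffuse fluorescence for at least 100 cells per condition.

**Test dependence.** Compare two independent siRNAs against E1B-55k with a control, verifying depletion by immunoblot after about 72 hours. Expect most spherical aggregates to disperse, and include leftover E1B-55k rods in the mask. Some bodies overlap centrosomes and are of uncertain origin, so co-stain γ-tubulin and check whether they persist.

**Confirm elsewhere.** Repeat the key measurement in an unrelated line lacking E1B-55k, since image processing cannot undo sequestration. Even then, foci are only candidate complexes, and a haze may contain complexes too small to resolve.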